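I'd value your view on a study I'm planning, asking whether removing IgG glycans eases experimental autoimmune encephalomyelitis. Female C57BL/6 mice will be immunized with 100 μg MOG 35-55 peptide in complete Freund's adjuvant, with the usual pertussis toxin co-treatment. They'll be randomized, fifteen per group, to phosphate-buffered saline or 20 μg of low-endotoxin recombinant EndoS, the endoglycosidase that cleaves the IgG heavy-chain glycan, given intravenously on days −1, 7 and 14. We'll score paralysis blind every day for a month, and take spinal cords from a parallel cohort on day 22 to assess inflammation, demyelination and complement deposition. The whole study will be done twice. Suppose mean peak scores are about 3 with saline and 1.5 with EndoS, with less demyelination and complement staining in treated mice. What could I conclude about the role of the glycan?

EndoS cuts within the core of the IgG Fc glycan, leaving the protein intact but weakening its engagement of Fcγ receptors and, to a varying degree, complement. One concern is that treatment might also lower circulating IgG, so that the benefit reflects antibody loss. That would require a substantial, sustained fall. IgG owes its long half-life to recycling by FcRn, which does not need the glycan, and EndoS is not a protease. Meaningful depletion is therefore unlikely, and serum collected at the day 22 harvest could confirm both retained IgG and glycan cleavage.

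A second possibility is that a bacterial protein alters immunity independently of its catalytic activity, especially as dosing begins before immunization. However, 20 μg of a low-endotoxin preparation is a small stimulus beside complete Freund's adjuvant, and EndoS is highly selective for IgG. A nonspecific halving of disease severity is the less likely explanation, although a catalytically inactive enzyme would be the most direct way to exclude it.

The model places a more relevant limit on the mechanism. Disease induced by MOG 35-55 in C57BL/6 mice is driven mainly by T cells and can develop without antibodies. IgG can still modify its severity, but protection would not show that demyelinating anti-MOG antibodies had been disarmed. Likewise, less complement staining could follow from less inflammation and tissue damage, as well as from weaker activation by IgG.

A reproducible fall in peak score from about 3 to 1.5, with less demyelination, would show that EndoS attenuates this disease and would support the reading that the intact IgG Fc glycan contributes to its severity. That conclusion applies to treatment begun before induction. It would not show that the glycan is required for disease, identify complement rather than Fcγ receptors as the route, or establish that EndoS reverses existing paralysis.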